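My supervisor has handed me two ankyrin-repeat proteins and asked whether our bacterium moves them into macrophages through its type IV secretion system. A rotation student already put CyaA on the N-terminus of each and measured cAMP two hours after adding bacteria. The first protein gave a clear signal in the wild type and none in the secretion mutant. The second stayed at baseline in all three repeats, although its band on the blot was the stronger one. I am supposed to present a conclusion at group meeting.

The first protein has its answer. For the second, my slide has to say "inconclusive", because all I know is that one particular fusion gave no signal. The strong band shows that it was made, and a fourth repeat would carry any tag interference along with it.

It is tempting to argue that the design must be fine because it leaves the C-terminus free and suits the other ankyrin protein. Neither argument holds. There are substrates that move efficiently only with CyaA attached C-terminally, even when a protein with the same domain prefers the reverse.

So I will clone the second protein ahead of CyaA, with no intervening stop codon and no change of promoter or backbone. Once expression is confirmed, I will run both versions in wild type and mutant, alongside uninfected macrophages, CyaA alone and our known substrate.

A repeatable, secretion-dependent rise from either version will count as delivery, though it will not locate the signal. If both stay flat with sound controls, I will write "translocation not detected in either orientation at two hours". For future candidates, I will build both from the start.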